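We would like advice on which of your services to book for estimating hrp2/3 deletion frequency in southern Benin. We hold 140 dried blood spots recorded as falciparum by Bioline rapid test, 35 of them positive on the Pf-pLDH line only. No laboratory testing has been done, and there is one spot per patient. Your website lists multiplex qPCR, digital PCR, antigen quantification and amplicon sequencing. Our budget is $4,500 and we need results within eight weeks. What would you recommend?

We recommend multiplex qPCR, starting with species identification on all 140 spots, followed by hrp2/3 typing of those with enough falciparum DNA. Please specify falciparum, malariae, ovale and vivax coverage when requesting the quote.

Species comes first because P. malariae and P. ovale often cross-react on the Bioline P.f/P.f/P.v test, giving the Pf-pLDH line alone, and 25% would be surprisingly high for deletions in West Africa. Many of your 35 may be these species, while others may be true deletions, low-density infections or false positives. The cross-reaction may not occur everywhere, so check your line results against PCR species. Until then, recode the 35 as "malaria positive, species unresolved". Calculate deletion frequency only among confirmed, typeable falciparum, and refer any ovale patients for assessment for relapse prevention. Include the other 105 because HRP3 can mask an hrp2 deletion on the rapid test.

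Your budget allows about $32 per specimen, so have the price and eight-week turnaround confirmed before shipping. Reserve digital PCR for ambiguous results or suspected mixtures of deleted and intact parasites. Antigen quantification is useful for supporting deletion calls or explaining negative HRP2 lines with intact genes. Sequencing is unnecessary for a frequency estimate. If funds fall short, test all 35 plus a random subset of the rest, and weight the estimate accordingly.

With only one spot each, request a single extraction and retention of the remainder. Send spots individually bagged with desiccant, along with line results, the kit's product and lot numbers, and how patients were selected. If the 35 were deliberately oversampled, we will also need the original screening totals.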